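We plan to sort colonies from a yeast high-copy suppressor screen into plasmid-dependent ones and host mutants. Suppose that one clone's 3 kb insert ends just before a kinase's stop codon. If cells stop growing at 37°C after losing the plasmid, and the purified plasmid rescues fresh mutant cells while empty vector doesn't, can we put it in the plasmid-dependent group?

Your kinase probably carries residues from the vector, and additions like that can alter how a protein works. Such a tail can itself cause suppression, which a tagged subclone may reproduce, misleading anyone who wants to credit extra wild-type protein.

But that mistake requires a claim about the normal gene, and you are asking only whether the plasmid is responsible. Rescue through an altered end and rescue through dosage both leave with the plasmid and return with it. The tail may well matter biologically, yet it cannot move this clone between your groups.

So yes. Run the loss and retransformation tests as planned, with empty vector on the same plates, and record that outcome as plasmid-dependent suppression.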